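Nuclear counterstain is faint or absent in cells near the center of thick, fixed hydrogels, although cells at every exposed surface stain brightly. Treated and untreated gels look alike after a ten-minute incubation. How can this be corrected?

Most likely the dye hasn't had time to reach the center. Ten minutes suits a monolayer, but diffusion time rises with the square of distance, and the outer cells bind dye as it enters. Similar results in treated and untreated gels fit this explanation.

Permeabilize with 0.3 to 0.5% Triton X-100 in PBS for 30 to 60 minutes, then stain with DAPI at 1 to 2 µg/mL or Hoechst 33342 at about 5 µg/mL. For gels around 1 mm thick, allow two to four hours at room temperature or overnight at 4 °C. Thicker or densely populated gels may need 24 to 48 hours. Use at least ten gel volumes, rock gently in the dark, and free the gels from their wells if possible so that dye enters from both faces. Finish with three 30-minute washes. Extend the time before raising the concentration, since excess dye adds background.

The other likely contributor is loss of light with depth. To distinguish the two, cut an already stained gel through the middle and image the cut face. A bright rim around a dark core indicates poor penetration, whereas uniform staining indicates an optical limit. In the latter case, use a long working distance water immersion objective, increase laser power with depth, or image from both sides. Clearing can also help, provided you check for shrinkage or swelling.

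If the core is dark, restain that cut face for ten minutes. Central nuclei that now light up confirm a transport problem. If they remain faint or look fragmented, the cells may have died from poor oxygen or nutrient supply before fixation. Check with a live/dead stain on a freshly halved, unfixed gel, and reduce thickness or seeding density if the core is dead.

Should whole gels still stain unevenly, cut 100 to 200 µm vibratome sections. Restain and reimage both groups before comparing them, because the current images mainly represent surface cells.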